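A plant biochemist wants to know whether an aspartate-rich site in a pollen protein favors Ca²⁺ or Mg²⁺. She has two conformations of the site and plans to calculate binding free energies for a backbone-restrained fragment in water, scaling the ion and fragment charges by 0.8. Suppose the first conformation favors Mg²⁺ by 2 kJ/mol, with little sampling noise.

**1. Would this establish magnesium selectivity?**

It would not. In aqueous acetate simulations, 0.8 can underbind Ca²⁺ while representing Mg²⁺ adequately, shifting their difference by about 3 kJ/mol. Her site may inherit such an error, which would be enough to reverse the ranking.

**2. What should she calculate first?**

She should simulate each ion with acetate under her production settings for about 3 μs, count ion–carboxyl carbon distances below 0.4 nm as bound, and correct for standard volume and ionic strength. She should compare both affinities and their difference with experiment, with and without solvent-shared pairs. After matching the bound-state definition to the experiment, she should adjust any ion that still misses, starting with 0.85 if calcium binds too weakly.

**3. How should she return to the protein?**

She should scale the fragment by each ion's factor, keep each system neutral, and run both conformations. Fitting acetate is not known to improve accuracy in proteins, so she should show the acetate baseline beside her selectivities. If the ranking changes with parameters or conformation, she should report every version and call the preference unresolved.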